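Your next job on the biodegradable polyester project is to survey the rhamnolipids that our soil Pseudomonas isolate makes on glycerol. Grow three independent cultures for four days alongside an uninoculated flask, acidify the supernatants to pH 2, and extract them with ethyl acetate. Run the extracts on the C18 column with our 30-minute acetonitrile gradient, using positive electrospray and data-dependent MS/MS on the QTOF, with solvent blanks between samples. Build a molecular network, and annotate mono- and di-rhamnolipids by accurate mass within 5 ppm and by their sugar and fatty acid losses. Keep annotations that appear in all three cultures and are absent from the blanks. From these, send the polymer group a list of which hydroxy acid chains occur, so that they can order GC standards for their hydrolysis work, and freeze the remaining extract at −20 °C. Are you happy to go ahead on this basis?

The polymer group needs to know which hydroxy acid chains occur, so I am judging the method by whether it could miss an important chain or invent one. Rhamnolipids are often run in negative mode, which gives me brief pause. However, they readily form ammonium and sodium adducts, and the sugar and fatty acid losses from those should reveal chain composition. Different adducts may split the network into separate clusters, but my annotations rest on masses and fragments, so that would only be untidy.

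The dominant congener, probably one with two C10 chains, could suppress weaker ions and take up MS/MS time. A 30-minute gradient should spread the homologs well enough to limit this, and each chain usually occurs in several congeners, giving me several chances to see it. I might lose a trace chain by requiring all three cultures, but that is an acceptable loss when choosing standards to buy.

Four days on glycerol should allow plenty of production, since rhamnolipids typically accumulate as growth slows. An earlier or later harvest would probably shift the proportions more than the set of chains. At pH 2 the carboxyl groups are protonated and should partition well into ethyl acetate, and I expect little hydrolysis during an ordinary extraction. Even if a sugar were lost, there or in the source, the chains would be unchanged. The uninoculated flask and solvent blanks cover medium contaminants and carryover.

I may not distinguish C10–C12 from C12–C10, but both call for the same standards. Double-bond positions will remain unresolved, so the list will describe chains by carbon number and unsaturation. The frozen extract leaves room to revisit anything their GC work questions.

Yes, I am happy to go ahead as written, and I will start the three cultures and the uninoculated flask.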